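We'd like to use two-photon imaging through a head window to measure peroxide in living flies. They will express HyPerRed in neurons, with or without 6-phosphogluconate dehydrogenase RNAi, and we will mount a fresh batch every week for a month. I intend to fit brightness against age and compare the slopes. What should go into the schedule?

Each pixel's brightness reflects both peroxide and the amount of working sensor. After weeks of this pathway's knockdown, fly neurons appear, anecdotally, to lose HyPerRed fluorescence altogether while controls fade less, so your slope could falsely suggest falling peroxide on any microscope.

Pilot week four first, including sensorless flies at identical settings. Require signal above background and a reversible oxidant response in both genotypes, then at every other age. Set flies aside for late 4-hydroxynonenal staining. Fit only the weeks when both genotypes pass, and list failed groups as unmeasurable.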